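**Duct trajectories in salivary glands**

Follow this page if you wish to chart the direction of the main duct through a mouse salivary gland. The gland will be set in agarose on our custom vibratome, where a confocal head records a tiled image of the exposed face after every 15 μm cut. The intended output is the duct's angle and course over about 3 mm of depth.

The duct's course will be pieced together from separately cut and stitched faces. Tumours in agarose imaged that way on the TissueCyte 2000 accumulate up to a few hundred microns of sideways displacement, despite neighbouring planes agreeing within about 20 μm. Whether glands on our rig do likewise is unsettled, but if so, the duct would gain a false slope that tissue alignment could not distinguish from anatomy.

1. **Surround the gland with 90 μm fluorescent agarose spheres and image the full depth.** Each sphere marks one lateral position through several cuts.
2. **Match their centres between faces and solve jointly for each face's offset.** Pooling many beads reduces noise.
3. **Graph x and y offsets against depth, comparing sides.** Either axis could move alone. Conflicting sides point to rotation, deformation or stitching faults.
4. **If appreciable offsets are shared, try subtracting them first.** Judge success by whether beads omitted from the calculation become upright.
5. **Confirm the angle by independent imaging.** Beads cannot show the gland moving within its agarose.

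Where offsets fall well below your tolerance, trace the uncorrected stack.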